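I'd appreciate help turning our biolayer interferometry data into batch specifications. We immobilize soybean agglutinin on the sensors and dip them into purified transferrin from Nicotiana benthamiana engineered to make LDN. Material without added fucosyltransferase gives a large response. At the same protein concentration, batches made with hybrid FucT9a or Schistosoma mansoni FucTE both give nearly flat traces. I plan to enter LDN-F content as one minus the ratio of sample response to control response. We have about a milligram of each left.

Your formula would count antennae that lack GalNAc as LDN-F, because neither binds the sensor. The two flat traces may therefore hide quite different products. Expect mostly LDN-F from FucTE, but less from FucT9a, together with considerable fucosylated terminal GlcNAc and some truncated glycans. That expectation comes from semiquantitative evidence on a single carrier, so test your transferrin as follows.

First, run all three preparations on an anti-LDN-F blot at equal loading. A faint band from a batch with a flat trace is a reason to look for side products. Use the blot only for ranking, since even a minor motif can stain clearly.

Second, obtain the spectra on which the specification will rest. Treat each preparation with PNGase A and tag the released glycans with anthranilic acid. Keep half untreated, digest half with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together, and analyze both by negative-mode mass spectrometry. Digestion strips unfucosylated antennae and spares both fucosylated products.

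Third, assign peaks using m/z ≈ 1030 + 203 × antennary HexNAc residues + 146 × total fucoses + 132 × xyloses. On the xylosylated, fucosylated core, 1860 indicates one LDN-F antenna and 1657 indicates fucosylated GlcNAc. This 203 Da gap reveals the missing GalNAc that your sensors cannot report. Count a 1714 peak as LDN-F without core fucose only to the extent that it resists digestion, because LDN and two terminal GlcNAcs share that mass.

Fourth, express each product's peak as a fraction of all glycan intensity in the digested half. Accept these estimates once the control has digested completely and the batch order matches the blot.

Finally, give LDN-F and fucosylated GlcNAc their own lines in the specification, with a warning that the latter may also engage fucose-recognizing receptors. Keep the sensor result as evidence of little accessible unfucosylated LDN. Any batch without spectra gets a qualitative description only.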